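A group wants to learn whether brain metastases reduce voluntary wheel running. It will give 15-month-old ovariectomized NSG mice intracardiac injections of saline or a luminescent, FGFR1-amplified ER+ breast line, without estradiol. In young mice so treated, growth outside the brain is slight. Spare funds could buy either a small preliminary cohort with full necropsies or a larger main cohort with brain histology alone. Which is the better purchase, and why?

The design attributes a whole-body behaviour to one organ, trusting evidence from other hosts that the remaining organs will be spared. Yet failure to grow is an outcome of a particular pairing of tumor and animal, and a new pairing may behave differently. Here, tumors elsewhere in the older mice could reduce running through pain or general illness. The deficit would be charged to the brain, exaggerating its effect, and extra animals would only make the wrong estimate more precise.

The preliminary cohort is the better purchase. Estradiol dependence in young mice is not a permanent trait of a line: through an unknown mechanism, aged hosts can support both cranial and extracranial ER+ metastases even after ovariectomy. The group should anticipate body disease in most or all injected mice and set humane endpoints accordingly. It should image head and body separately over several months, examine organs ex vivo, and count brain lesions blind. The running study should proceed in this form only if there is a period with established brain lesions and little systemic burden.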